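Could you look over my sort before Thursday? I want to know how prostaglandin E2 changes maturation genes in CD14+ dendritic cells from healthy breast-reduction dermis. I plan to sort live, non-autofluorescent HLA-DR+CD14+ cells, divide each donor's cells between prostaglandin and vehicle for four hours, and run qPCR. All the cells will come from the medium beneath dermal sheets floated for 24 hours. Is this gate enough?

Yes, it is. A plain CD14 gate misleads when digested dermis is compared with emigrants, because digests also contain CD1c− macrophages that do not crawl out. That comparison requires CD14+CD1c+ cells from both sources. Your two arms come from one pool of emigrants, so they start with the same composition.

Sort as planned, split each suspension evenly, and compare treatment with vehicle within donors. Laboratories disagree somewhat about which cells emigrate, so stain a spare aliquot before describing yours as CD1c+. Your treatment comparison stands either way.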